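A genetic tool earns the name "specific" wherever somebody looked, and may act on other cells wherever nobody did. In flies, activating a supposed brain driver can raise sleep and then lower it, as though one circuit were balancing its books. But the driver also labels nerve cord neurons, and those probably cause the drop. Now consider a worm experiment.

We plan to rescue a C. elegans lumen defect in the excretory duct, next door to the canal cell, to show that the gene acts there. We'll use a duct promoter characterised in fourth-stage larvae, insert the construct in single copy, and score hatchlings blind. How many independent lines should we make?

Notice that every line inherits one promoter, vouched for at one age. The embryo is our nerve cord, the place left uninspected. If neighbouring cells express the construct there, they might supply the rescue, and ten lines would agree in wrongly crediting the duct.

For this promoter, that's only a suspicion. But the canal cell promoters pgp-12 and glt-3 do drive reporters in other embryonic tissues, which leaves their rescue of hatchlings short of proving autonomy.

So make the customary two or three lines, after imaging your exact fragment in whole embryos throughout duct formation. If other cells glow, change drivers, as canal workers can by moving to T28H11.8. Should you confirm by ZF1 degron depletion, include tag-only animals without a driver, because endogenous ZIF-1 destroys tagged protein in early somatic cells. If the protein is needed then, work in zif-1(gk117).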